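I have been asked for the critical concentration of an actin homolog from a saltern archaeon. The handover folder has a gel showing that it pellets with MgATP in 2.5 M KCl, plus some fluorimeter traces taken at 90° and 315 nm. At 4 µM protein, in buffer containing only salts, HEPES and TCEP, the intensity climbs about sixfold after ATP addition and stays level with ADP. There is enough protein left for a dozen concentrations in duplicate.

Does this buffer need anything extra? A haloarchaeal actin can pellet in molar KCl and still scatter undetectably, possibly because its filaments are short or unstable. If the ATP trace were flat, I would try about 17.6% PEG 8000 with three-hour endpoints. But these traces already show a strong, ATP-dependent rise with no crowder present. This polymer is easy to see, and PEG would only risk shifting the threshold and crystallizing the salt.

I will run the ordinary titration in the existing buffer. The twelve concentrations should bracket the onset of assembly, with several below it. After adding MgATP, I will let the signals level off, read them, and reread a few later, especially the dilute ones, to confirm the plateau.

Then I will subtract buffer blanks and fit I = b + m·max(0, C − Cc), where I is intensity, C is total protein, b is the baseline and m is the slope. The breakpoint, Cc, goes in my report as the apparent critical concentration in 2.5 M KCl.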